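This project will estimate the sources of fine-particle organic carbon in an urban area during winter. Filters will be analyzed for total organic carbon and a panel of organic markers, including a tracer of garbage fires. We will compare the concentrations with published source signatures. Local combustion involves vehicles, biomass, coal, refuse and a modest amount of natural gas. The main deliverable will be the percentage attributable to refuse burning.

The primary analysis will be a chemical mass balance, which fits source profiles jointly to the markers, and it will include natural gas.

Small size does not justify exclusion. For Kathmandu Valley winter air, a model without gas assigns about half again as much carbon to garbage, despite using a garbage tracer. Gas itself accounts for just a percent or two, and the fit statistics look nearly alike. Our area may respond differently, but a similar response would leave our main deliverable dependent on an unreported choice.

We will therefore repeat the analysis without gas, keeping the samples and all other settings identical. We will tabulate both contributions for each source, their difference and the model uncertainty. Neither run will be preferred for leaving less carbon unassigned.

Separately, we will substitute alternative garbage and biomass profiles, one per run, and report the resulting range.

If removing gas moves nothing beyond its uncertainty, the primary result will stand. Otherwise, the results with and without gas will appear side by side.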